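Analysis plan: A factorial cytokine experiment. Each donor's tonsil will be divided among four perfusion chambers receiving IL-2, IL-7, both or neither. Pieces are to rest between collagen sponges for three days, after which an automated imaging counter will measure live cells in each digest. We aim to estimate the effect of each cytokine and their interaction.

All four arms will use agarose in place of sponges. Tonsil perfused between sponges suffers immune cell washout and reduced viability, whichever instrument does the counting, and embedding lessens both.

We will cast 300 µL of 0.5% agarose at 40 °C around four 3 mm cubes per chamber, perfuse once it is firm, and compare live cells per piece within donors. Circulating anti-CD19 CAR T cells penetrate embedded tonsil sparsely yet cut B cell numbers in around two days, so any added CAR T arm will retain the gel too.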